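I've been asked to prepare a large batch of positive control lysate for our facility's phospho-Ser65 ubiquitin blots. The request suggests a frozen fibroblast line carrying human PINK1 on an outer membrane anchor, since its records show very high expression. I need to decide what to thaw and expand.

Those records only tell me that the protein is there. Anchored PINK1 can leave ubiquitin phosphorylation undetectable even after depolarization, probably because it bypasses TOM. I want PINK1 that enters through TOM and keeps its helix from Ile111 to pack against the C-terminal extension, so I'll thaw cells expressing wild type. Other groups' findings are mixed, and some see anchors recruit Parkin, but I need an actual band. I'll test one dish of each line with 10 µM CCCP for three hours, beside vehicle controls, and blot for phospho-ubiquitin before expanding anything.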